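A free atom can come out as stable as one bound in a molecule, if an energy model takes its single-atom terms from the training average. The fitted interactions adapt and pass ordinary tests, yet unsampled barriers can become energy drops, probably for want of a deep binding well.

A rat's satiety score, its wait after a meal divided by the meal's size, treats the gut as initially empty. Food left from earlier therefore makes a snack look remarkably filling. Each method settles a background contribution in advance and misreads what remains.

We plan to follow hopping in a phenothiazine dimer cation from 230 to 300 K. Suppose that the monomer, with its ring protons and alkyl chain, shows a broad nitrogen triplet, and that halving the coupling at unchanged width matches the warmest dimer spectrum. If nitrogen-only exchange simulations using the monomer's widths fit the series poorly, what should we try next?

Our preset background is the line width, and the rate is left to adapt, like the interactions or the satiety score. Unresolved protons contribute to that width, but hopping averages them. Simulations would then be too broad, giving poor fits or probably excessive rates. The evidence comes from a porphyrin dimer, so treat this as a suspicion here.

The warm match, like the energy model's routine test, can mislead. It does not establish negligible protons or fast-limit exchange, because proton narrowing and hopping broadening may cancel.

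1. Record proton ENDOR of frozen monomer and dimer, and check that they agree.
2. Simulate it to obtain isotropic couplings, and exchange the largest alongside nitrogen.
3. Refit the monomer's residual width at each temperature, including those protons with negligible exchange.
4. Fix these widths and fit only the rate. If protons were responsible, the fits should improve across the series.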